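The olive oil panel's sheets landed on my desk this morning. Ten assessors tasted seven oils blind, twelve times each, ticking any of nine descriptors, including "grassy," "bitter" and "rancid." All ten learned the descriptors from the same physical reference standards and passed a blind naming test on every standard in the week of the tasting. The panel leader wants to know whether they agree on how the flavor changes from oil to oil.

Can I compare them descriptor by descriptor? That understates agreement when people tick different words for the same sensation, in which case I would correlate their within-person distances between oils. But these assessors share reference standards and have just shown that they name them alike, so a change in rancidity should land in everyone's "rancid" column.

The usual analysis fits. I will tabulate each assessor's selection proportions, subtract their mean for each descriptor across oils, and correlate matching cells for every pair of assessors. The panel leader gets the mean Pearson's r.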